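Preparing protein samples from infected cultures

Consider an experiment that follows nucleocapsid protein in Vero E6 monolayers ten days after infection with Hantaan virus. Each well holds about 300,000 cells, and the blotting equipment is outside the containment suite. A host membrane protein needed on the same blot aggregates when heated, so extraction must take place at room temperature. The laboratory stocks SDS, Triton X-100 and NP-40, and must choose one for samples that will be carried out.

Start with 0.5% NP-40 for 30 minutes, and validate it on infected cells. Denaturing power and killing of free virus are poor guides, since hantavirus monolayers can stay infectious after half an hour in unheated 1% SDS. Support for the gentler NP-40 is limited, so treat your heaviest cell load with your smallest buffer volume, remove the detergent, and culture the remainder for at least 7–9 days. Release requires negative immunostained plaque assays from every replicate, growth in saline-treated and virus-spiked controls, and biosafety approval.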